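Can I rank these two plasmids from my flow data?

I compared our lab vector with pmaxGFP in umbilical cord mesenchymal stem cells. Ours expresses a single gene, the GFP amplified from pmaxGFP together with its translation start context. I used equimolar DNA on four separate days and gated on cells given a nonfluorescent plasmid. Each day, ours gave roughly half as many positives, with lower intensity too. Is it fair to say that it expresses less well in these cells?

Yes. Such comparisons can mislead when the plasmids encode different reporters, even relatives as close as TurboGFP and the kit's GFP, because dimmer cells slip below the gate. Yours both carry the same GFP with the same start context, expressed as a single gene, so no recloning is needed.

Divide your vector's percent positive and intensity by the control's within each day, and report those ratios with their spread. They support ranking pmaxGFP higher for expression in these cells. To improve your vector, try the promoter and intron first.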